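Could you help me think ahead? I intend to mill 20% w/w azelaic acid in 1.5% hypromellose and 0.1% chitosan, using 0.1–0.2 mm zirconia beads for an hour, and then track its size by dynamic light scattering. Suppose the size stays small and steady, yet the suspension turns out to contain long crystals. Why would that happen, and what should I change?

Such batches do grow needles, which scattering overlooks because it mainly reports nanoparticles. The cause is unsettled: fine particles may dissolve and feed larger crystals, or drug dissolved by milling heat may crystallise on cooling.

Switch to cooled milling with 0.45–0.55 mm polystyrene beads for 240 minutes, using 3.0% hypromellose and 0.3% chitosan. This prevents needles for ten days at room temperature, though not always at 40 °C. Inspect undiluted samples microscopically, fresh and after ten days at both temperatures, and reject batches with needles exceeding 2 µm.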